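How much of a measurement belongs to the thing you meant to measure? When drugs are extracted into detergent at high salt, a watery layer can settle underneath. Decanting leaves it behind, and the recorded extract volume includes both liquids.

When virus-like particles are chemically dyed, vesicles purified alongside them can capture most of the label. The tube is bright while the intended particles are barely marked. Both totals conceal a passenger.

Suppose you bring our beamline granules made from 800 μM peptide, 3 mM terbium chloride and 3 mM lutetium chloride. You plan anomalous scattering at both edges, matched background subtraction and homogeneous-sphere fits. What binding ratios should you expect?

This plan also pools every source of a signal under one name, which exaggerates the named source. Bound ions are your detergent or labelled particles. The passenger is probably surplus salt held inside the granules and absent from the background sample. Expect both metals to look more heavily bound than they are.

Homogeneous fits attribute all of that metal to peptide, and can be roughly tenfold too high. We advise fitting each edge with a peptide–lanthanide phase, a lanthanide chloride phase and water, and reporting stoichiometry from the first only. Scattering cannot cleanly distinguish the intermixed pools, so save some granules for washing, followed by ICP-OES for both metals and ultraviolet absorbance for peptide.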